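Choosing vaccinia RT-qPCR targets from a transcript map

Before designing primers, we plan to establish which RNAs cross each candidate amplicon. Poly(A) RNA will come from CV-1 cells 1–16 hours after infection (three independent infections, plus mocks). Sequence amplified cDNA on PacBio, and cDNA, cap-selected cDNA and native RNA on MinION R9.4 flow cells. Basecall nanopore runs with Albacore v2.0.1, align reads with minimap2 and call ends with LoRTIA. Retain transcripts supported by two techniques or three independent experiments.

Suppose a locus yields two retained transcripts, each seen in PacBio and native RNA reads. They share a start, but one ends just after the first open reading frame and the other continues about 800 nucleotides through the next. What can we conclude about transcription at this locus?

The first thing I would question is the shorter transcript's end. Vaccinia's genome is AT-rich, so oligo(dT) could prime at an internal A-rich stretch and make one long RNA look like two. However, native RNA sequencing relies on adapter ligation at a real polyadenylated terminus, so finding the same end in those reads makes internal priming an unlikely explanation.

Basecalling errors could also move the aligned ends, and native reads usually miss roughly 10–15 nucleotides at the 5′ end. Those effects blur boundaries by a few to tens of bases, whereas your transcripts differ by about 800. PacBio also recovers both without using Albacore, so a different basecaller should not change the picture.

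You can conclude that the locus produces two overlapping polyadenylated RNAs with a common start and different 3′ ends, one covering the first ORF and the other covering both. The likeliest explanation is a single promoter, with some polymerases continuing past the first end site. This does not show that the second ORF is translated from the long RNA, or exclude additional RNAs, particularly late in infection when vaccinia 3′ ends are heterogeneous.

For primer design, an amplicon in the first ORF will count both transcripts. One in the second will count the long transcript plus any RNA initiated at that gene's own promoter, so it cannot be read as that promoter's activity alone. To measure the read-through form, place primers on either side of the short transcript's end and check your map for other RNAs crossing that interval on either strand.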